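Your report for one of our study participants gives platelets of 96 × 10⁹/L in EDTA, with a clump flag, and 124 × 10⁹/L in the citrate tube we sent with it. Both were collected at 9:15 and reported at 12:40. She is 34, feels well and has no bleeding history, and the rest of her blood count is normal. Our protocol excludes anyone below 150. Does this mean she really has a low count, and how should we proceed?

Not necessarily. These results don't establish a low count, and I would repeat the test before deciding on her eligibility. The likeliest explanation is pseudothrombocytopenia, a harmless effect in which platelets clump in the tube and are missed by the analyzer.

The flagged EDTA result of 96 is unreliable, and the citrate result may also be too low. Liquid citrate dilutes the blood, so the count needs multiplying by 1.1. If that correction has not already been applied, 124 becomes about 136. That is still below your cutoff, but up to three hours and 25 minutes passed before analysis, and platelets clump in citrate too. Over that time the count can fall by roughly 15% in a standing tube, or 30% on a rotating mixer, so hers may well be normal. Losses vary too much between people to enroll her on an estimate.

I suggest proceeding as follows:

1. Ask us to confirm whether the citrate result was corrected and whether the tube waited on a mixer, and to examine films from both tubes, if still available, for even small clumps and large platelets.

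2. Book a repeat draw at or near the laboratory, and tell us when she is coming. Use a clean venipuncture and mix promptly, since a difficult draw can also cause clumping.

3. Collect EDTA and fully filled citrate tubes, plus a magnesium sulfate platelet tube if available, which usually prevents this clumping.

4. Have them hand delivered, upright and unrefrigerated, for counting within about 15 minutes, with a film from each. Keep them off mixers, inverting gently only at collection and just before counting. If clumps persist, the fallback is a sample kept at 37 °C from collection to analysis.

A count of 150 or more without clumps meets your threshold, provided the protocol permits retesting and the tube type used. Check that beforehand, and record her eligibility as pending.

If a prompt, clump-free count is still below 150, she would be excluded, though a borderline citrate result is worth checking against the other tubes because even fresh citrate can read low. A level around 136 would not be expected to cause bleeding, but merits a routine review with her doctor, including any earlier counts. If EDTA clumping is confirmed, give her a written note so that future results aren't misread.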